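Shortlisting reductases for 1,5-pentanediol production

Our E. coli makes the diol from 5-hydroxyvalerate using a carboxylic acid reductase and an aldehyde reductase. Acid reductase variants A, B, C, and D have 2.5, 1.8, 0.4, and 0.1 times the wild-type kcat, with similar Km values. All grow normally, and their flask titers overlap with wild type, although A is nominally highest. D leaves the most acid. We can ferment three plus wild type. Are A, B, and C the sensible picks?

Run A, C, and D. With similar Km values, v = kcat × S/(Km + S) scales with kcat at any substrate concentration S. A is your best producer, D is the slowest that holds its titer, and C fills the largest fold gap.

D could win because fermenters drive more flux than flasks, and faster reductases may then build up toxic aldehyde. Some can oxidize back, so residual acid needn't mean insufficient speed. This bet rests on little evidence, so look for better growth together with better conversion, and replicate it if you see it.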